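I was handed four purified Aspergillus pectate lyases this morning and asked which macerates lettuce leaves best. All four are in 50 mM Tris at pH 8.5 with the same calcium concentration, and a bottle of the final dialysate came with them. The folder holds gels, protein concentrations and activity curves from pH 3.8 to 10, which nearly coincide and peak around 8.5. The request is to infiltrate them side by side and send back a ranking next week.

Do I need to change anything before starting? A common buffer distorts a ranking when the candidates prefer different pH values, because an enzyme far from its optimum can leave a leaf almost untouched. That would call for dialyzing each one separately. But these curves have already been measured, they have the same shape, and the Tris sits at their peak. No candidate is at a disadvantage, and another dialysis would only cost time and protein. I will use the buffer they came in.

I will spin the stocks, confirm that they are active, and dilute each to 0.4 mg/mL with the dialysate. Every leaf gets all four enzymes, an inactivated-enzyme patch and a patch of dialysate, since alkaline buffer might mark lettuce by itself. I will rotate the positions between leaves.

My first look will be at five hours, followed by daily checks for up to a week, with softening and dry necrosis in separate columns. If everything turns to mush together, I will dilute and repeat. The ranking goes back labeled pH 8.5.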